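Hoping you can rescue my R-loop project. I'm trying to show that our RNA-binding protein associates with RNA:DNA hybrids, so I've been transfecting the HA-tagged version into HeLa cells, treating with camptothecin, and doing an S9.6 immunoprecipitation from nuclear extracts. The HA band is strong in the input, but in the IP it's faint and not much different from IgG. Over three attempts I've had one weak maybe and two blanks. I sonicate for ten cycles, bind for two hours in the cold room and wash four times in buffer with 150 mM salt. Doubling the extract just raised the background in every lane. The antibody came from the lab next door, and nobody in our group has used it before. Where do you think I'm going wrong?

My best bet is that the IP isn't capturing hybrids, since you have no positive control for that borrowed antibody. Dot blot genomic DNA with and without RNase H, and replace the antibody if there's no sensitive signal. Then probe your IPs for DHX9.

If DHX9 is missing, try fresh antibody at 2 to 5 µg per IP, halve the sonication and avoid RNase contamination. Shorten camptothecin to 5 to 10 minutes at 10 µM, because the hybrid increase can be transient.

If DHX9 comes down, your protein may bind weakly or, when overexpressed, remove hybrids. Try the endogenous protein or mild formaldehyde crosslinking.

Return to your original extract amount, preclear, and include an RNase H control, since S9.6 also binds double-stranded RNA. Proximity ligation with the same control is your fallback.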